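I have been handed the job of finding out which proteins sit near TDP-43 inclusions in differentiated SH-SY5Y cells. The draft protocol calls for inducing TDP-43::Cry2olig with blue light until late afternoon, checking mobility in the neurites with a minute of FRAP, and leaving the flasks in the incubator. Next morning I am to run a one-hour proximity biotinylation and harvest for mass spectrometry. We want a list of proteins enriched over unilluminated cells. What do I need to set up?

Above all, I need inclusions to be present during the labeling hour, and FRAP cannot promise that. It only tells me whether protein exchanges within a minute. In C. elegans neurites, these inclusions stay immobile by that test for six hours in the dark and nevertheless vanish after roughly twelve. If my cells do likewise, I could spend the whole mass spectrometry budget on flasks that have lost them.

Reports differ across labs, and the worm timing is not established for human cells, so I need my own counts.

1. I will reset the lamp timer to finish in the morning and add biotin at lights-off. That is a workable way to remove the overnight gap, though I have no proof that it yields a better protein list.
2. Before the main run, I will plate separate dishes for 0, 6, 12 and 24 hours of darkness. I will add one for the one-hour mark, when labeling would end.
3. I will match their expression and illumination to the real flasks, and pair each time point with an unlit culture of equal age.
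4. I will image each dish once, since blue imaging light could reactivate Cry2olig and distort later counts.
5. Keeping the acquisition settings identical, I will count inclusions along a standard length of unbroken neurite and plot the counts against time.
6. If they stay well above the unlit level, I can allow a delay within the span I measured. If they head toward it, labeling must end before the fall, and later harvests become recovery samples.

The curve will tell me when inclusions go, if they do, but not what becomes of the protein. I will run this pilot first and label the main batch straight from the lamp.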